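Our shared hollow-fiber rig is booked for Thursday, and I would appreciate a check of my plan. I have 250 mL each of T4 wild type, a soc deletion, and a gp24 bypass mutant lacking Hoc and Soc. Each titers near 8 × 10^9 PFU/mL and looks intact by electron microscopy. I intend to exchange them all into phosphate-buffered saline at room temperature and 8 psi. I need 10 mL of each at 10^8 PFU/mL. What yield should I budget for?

Take the bypass mutant off Thursday's bulk run. Without both gp24 and Hoc, T4 can lose infectivity in hollow fiber even below 10 psi, however normal it looks. One yield estimate will not cover your panel.

You need only 10^9 PFU, and one milliliter holds eight times that. Load 1 mL onto a gravity Sepharose 4B column equilibrated in your buffer, collect the void peak, titer it and dilute. Keep it cool and near neutral pH, since bypass strains without Soc can lose most of their titer within hours in saline at 37 °C.

Use the booking to pilot aliquots beside wild type, matching your planned pressure, flow and passes. Evidence is slim, so you need your own yields. Titer input, exchanged material, concentrate and permeate in replicate that day, then divide each output's titer × volume by the input's. Permeate reveals leakage, a rinse reveals holdup, and a time-matched unpumped aliquot reveals decay in buffer. Further mutant-specific loss suggests mechanical damage. Scale up only after repeated adequate recoveries, and retiter before use.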